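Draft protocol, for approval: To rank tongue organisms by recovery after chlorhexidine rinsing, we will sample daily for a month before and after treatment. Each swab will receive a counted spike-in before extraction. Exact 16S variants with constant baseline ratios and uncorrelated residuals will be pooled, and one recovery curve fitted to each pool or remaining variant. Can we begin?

Comments: Falling total biomass would distort proportions, but the spike-in covers that. The weak point is treating agreement during a quiet period as evidence of being one thing. Distinct populations may agree while conditions suit both, then part company when disturbed.

A sensitive species and a tolerant neighbour could thus be pooled into a curve describing neither. Conversely, copies from one genome might drift at baseline, probably through changes among strains, and enter your ranking twice.

Baseline flatness does not demonstrate a common cell, nor does autocorrelation disprove one. Genome evidence can overturn either call, so amend the pooling first:

1. Nominate pairs correlated within a host in both counts and proportions.
2. Classify both sequences, and search them against whole genomes of both taxa and their relatives.
3. Pool tight pairs found exactly at separate loci in one genome, noting possible strain mixtures if they drift.
4. Fit separate curves where each matches a different taxon closely and the other's genomes poorly.
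5. Analyse unresolved close pairs both ways.
6. Reconsider any pool if one member becomes abundant alone after rinsing.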